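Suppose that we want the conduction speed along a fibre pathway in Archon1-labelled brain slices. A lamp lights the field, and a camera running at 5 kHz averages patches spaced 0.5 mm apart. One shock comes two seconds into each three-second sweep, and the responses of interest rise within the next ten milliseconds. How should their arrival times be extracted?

Temporal resolution is the obvious concern, but frames 0.2 ms apart can resolve millisecond delays. Less obviously, each patch includes the tissue's own light, and any change in such a background passes for a change in the indicator. Lamp-lit Archon1 slices can lose 4–5% in three seconds despite the protein's stability in laser-lit cells, probably through fading autofluorescence.

To mislead us, though, that decline must accumulate during the interval being measured. Over ten milliseconds it amounts to roughly 0.02%, against a response of around 2%. The baseline may well sink, but it cannot appreciably shift so quick a rise.

Use the ordinary method. Average the sweeps, zero each patch on the frames just before the shock, and find the time to half-peak. Plot distance against that time, and take the slope as the speed.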